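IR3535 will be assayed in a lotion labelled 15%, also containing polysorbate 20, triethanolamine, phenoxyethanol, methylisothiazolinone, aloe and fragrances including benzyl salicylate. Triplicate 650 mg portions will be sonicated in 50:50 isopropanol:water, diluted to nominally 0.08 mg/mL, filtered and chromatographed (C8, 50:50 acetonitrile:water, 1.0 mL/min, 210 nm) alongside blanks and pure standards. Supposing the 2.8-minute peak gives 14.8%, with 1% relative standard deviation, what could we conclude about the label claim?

I get 98.7% of label, so I am looking for anything that could move that figure materially. Triethanolamine could promote hydrolysis of IR3535's ester, and sonication adds warmth, but brief exposure in a diluted, near-neutral lotion should cost very little. Isopropanol and polysorbate help release the analyte, and at 0.08 mg/mL in mixed solvent little should stick to glass or filter. Any such losses would also lower the result, leaving little to explain here.

Could something be adding signal at 210 nm? Methylisothiazolinone is a trace ingredient and should elute near the front with triethanolamine and most aloe components. Benzyl salicylate should elute much later, while polysorbate absorbs weakly. Phenoxyethanol is my closest candidate. At its usual 1% or less, complete overlap could mimic very roughly one to three percentage points of IR3535, which solvent blanks would not reveal. However, it is less hydrophobic and should elute earlier, so the error needs both an overlap and a shortfall that happens to cancel it. I think that unlikely, and a phenoxyethanol injection would readily confirm the separation.

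I would conclude that this lotion contains about 14.8% IR3535 by weight, consistent with its 15% label claim.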